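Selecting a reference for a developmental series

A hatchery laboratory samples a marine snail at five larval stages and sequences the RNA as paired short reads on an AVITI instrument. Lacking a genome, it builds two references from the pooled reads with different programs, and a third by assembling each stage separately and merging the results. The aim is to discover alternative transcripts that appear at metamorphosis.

Merging tends to add both real transcripts and redundant copies, and the standard scores weigh these differently. RSEM-EVAL tracks completeness, with a size penalty too unreliable to exclude heavily duplicated or misassembled references. TransRate leans toward clean, nonredundant references, including fragmented ones. Adopting either alone largely decides the contest beforehand.

Calculate both with the same reads after applying a common length cutoff. The orders may be nearly reversed or may agree. Evidence across laboratories is inconsistent, so inspect them for each project.

Then measure the competing properties directly. Complete BUSCOs and proteins nearly spanned by one contig indicate full-length recovery. Duplicated BUSCOs and TransRate's uncovered bases indicate redundancy, which should be judged relative to the other candidates.

For isoform discovery, favor full-length recovery and allow extra duplication, since true isoforms contribute to it. If filtering is needed, repeat the measurements to confirm that complete genes survive, and do not reject it merely because RSEM-EVAL falls. Check contigs with unrelated protein matches for chimeras, and publish both scores alongside the reason for the choice.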